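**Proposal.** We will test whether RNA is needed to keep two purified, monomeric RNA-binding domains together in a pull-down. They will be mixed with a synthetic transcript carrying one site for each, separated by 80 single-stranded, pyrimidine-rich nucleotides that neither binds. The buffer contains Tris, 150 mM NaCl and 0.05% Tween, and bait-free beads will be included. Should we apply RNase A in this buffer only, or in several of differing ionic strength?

**Review.** Nonspecific adsorption is the usual objection, and your bait-free beads address it.

I also considered access, since a covered target can appear indifferent to an agent that never touches it. A membrane coat, for example, hides hepatitis E virus from antibodies that would otherwise neutralise it. In cell lysates, tight protein packing probably protects some mRNAs from RNase in a comparable way, disguising RNA bridges as protein interactions.

Such protection needs something to cover the bridge. Your mixture contains only two domains on separate sites, with a long bare stretch between them of the kind RNase A readily cleaves. One cut anywhere along it severs the link.

Use the single buffer. Compare digested and mock-treated samples, normalise partner to bait, and interpret release as RNA dependence in the ordinary way.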